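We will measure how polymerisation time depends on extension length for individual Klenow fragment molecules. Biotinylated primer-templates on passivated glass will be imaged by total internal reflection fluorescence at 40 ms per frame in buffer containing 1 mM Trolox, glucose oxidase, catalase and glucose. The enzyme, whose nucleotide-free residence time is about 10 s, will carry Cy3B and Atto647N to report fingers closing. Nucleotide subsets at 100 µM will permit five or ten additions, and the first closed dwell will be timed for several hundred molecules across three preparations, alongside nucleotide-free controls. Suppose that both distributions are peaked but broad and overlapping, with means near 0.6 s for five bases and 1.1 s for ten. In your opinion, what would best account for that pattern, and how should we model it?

I picture the enzyme binding a nucleotide, closing, incorporating, reopening, translocating and binding the next. At 100 µM nucleotide, the open interval is probably a few milliseconds to a few tens, mostly hidden within a 40 ms frame. A run of additions should therefore look like one closed dwell whose length is the sum of several random waits.

Could that dwell end before synthesis does? With a 10 s residence time, roughly 6% of enzymes would leave within 0.6 s and 10% within 1.1 s, shortening the means by only about 3 to 6%. Residence during synthesis may differ, and bleaching adds some loss, but these dyes with Trolox and oxygen scavenging normally last many seconds or longer. To shape the distributions, the combined lifetime would have to approach a second or two. That would fill in the shortest bins and push the means together, whereas these are peaked and nearly double. I would treat abrupt signal losses as censored observations and expect little correction.

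I also ask whether the enzyme meets a fresh template, since each can be extended only once. Recording needs to cover the first encounter with nucleotides present, but rebinding to finished DNA would hardly give peaked dwells that scale with the permitted extension.

My reading is sequential, stochastic incorporation at about 0.1 s per base, or ten per second, with an offset near 0.1 s that two lengths cannot define well. I would fit both sets jointly to gamma distributions with five and ten steps, a shared rate and an optional offset, allowing for frame integration. That predicts standard deviations of roughly 0.22 and 0.32 s, so broad overlap is expected even from identical enzymes. I would add pauses or rate variation only if the data are clearly wider, and would not read a freely fitted shape parameter as a literal base count.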